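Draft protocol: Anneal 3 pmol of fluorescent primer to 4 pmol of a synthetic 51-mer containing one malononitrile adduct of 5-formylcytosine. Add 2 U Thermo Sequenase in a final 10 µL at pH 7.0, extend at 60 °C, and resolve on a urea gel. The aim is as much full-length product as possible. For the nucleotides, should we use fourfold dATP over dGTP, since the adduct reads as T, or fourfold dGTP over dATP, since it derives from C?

Comments: Both options try to name the correct partner for a base that will take either. When an enzyme has two routes through a site, the useful question is which is easier to leave. Pushing molecules down the route with the slow exit strands them partway, even if its entrance is slightly faster.

Here both A and G can enter, but A is the insertion after which Thermo Sequenase pauses at neutral pH. Kinetics from a related polymerase suggest that about 85% of strands would receive A under the first option, and about 30% under the second. Not all of those need stall, but the first option will sacrifice product to short bands, and could make the adduct seem an almost impassable block.

Adopt the second option, because G insertion gives cleaner read-through, and amend the draft as follows.

1. Set final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP.
2. Extend for a full two hours, as insertion at this site is slow.
3. Compare the bands around the adduct with the full-length band, allowing for a little residual pausing.
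4. If the short bands remain strong, step the dATP:dGTP ratio down, and stop before a lack of dATP creates bands elsewhere.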